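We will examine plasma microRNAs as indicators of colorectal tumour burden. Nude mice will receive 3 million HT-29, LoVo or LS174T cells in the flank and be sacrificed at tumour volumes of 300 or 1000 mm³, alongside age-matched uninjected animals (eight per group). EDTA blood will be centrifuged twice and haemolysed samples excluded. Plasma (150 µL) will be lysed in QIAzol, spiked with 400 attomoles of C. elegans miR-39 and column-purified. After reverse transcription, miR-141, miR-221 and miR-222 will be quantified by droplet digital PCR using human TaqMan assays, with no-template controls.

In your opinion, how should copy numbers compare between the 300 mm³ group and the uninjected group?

The comparison depends on whether human assays distinguish tumour microRNA from the host's. Here they cannot, because mature miR-141, miR-221 and miR-222 are essentially identical in mice and humans. Uninjected animals will therefore give real signal, even with clean no-template controls.

That background is likely to be large for miR-221 and miR-222, which are abundant in platelets, blood cells and endothelium. Double centrifugation and excluding haemolysed samples reduce contamination but leave the normal circulating pool. A 300 mm³ tumour is roughly 1% of body mass and would need to release a great deal to stand out against variation among eight mice. Epithelial miR-141 has a lower plasma baseline, so a tumour contribution has a better chance of showing. Any increase could also include a host response, and assigning it to the tumour would require a human-specific marker.

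Expect all three microRNAs in both groups, with miR-221 and miR-222 probably overlapping substantially. miR-141 may rise modestly with some cell lines, but clear separation at 300 mm³ should not be assumed.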